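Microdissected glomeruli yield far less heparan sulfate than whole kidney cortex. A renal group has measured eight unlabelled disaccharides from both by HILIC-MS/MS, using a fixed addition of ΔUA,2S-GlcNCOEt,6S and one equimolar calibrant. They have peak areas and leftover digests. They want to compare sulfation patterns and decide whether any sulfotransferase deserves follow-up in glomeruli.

Most analysts would convert the area ratios to percentages and compare tissues directly. This can turn a difference in input into apparent biology. The added standard can contribute signal to its close analogue ΔUA,2S-GlcNAc,6S, and a fixed contribution takes a larger share of a smaller sample. Glomeruli would then seem enriched in a disaccharide bearing both 2-O- and 6-O-sulfate.

Before comparing, inject replicate blanks holding only the internal standard, and vary its concentration to see whether any background follows. For each analyte, let R be its summed fragment area divided by the standard's area. Using blanks at the working spike and a calibrant well above background, calculate:

amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank).

Report signals indistinguishable from those blanks as not detected, and then recalculate the composition. Single-point results remain semi-quantitative.

The background may differ between lots and instruments, so also dilute cortex digest to the glomerular level while keeping the final spike unchanged. If dilution alone reproduces the enrichment, it gives no reason to pursue an enzyme. Follow up differences that survive correction and matched input.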